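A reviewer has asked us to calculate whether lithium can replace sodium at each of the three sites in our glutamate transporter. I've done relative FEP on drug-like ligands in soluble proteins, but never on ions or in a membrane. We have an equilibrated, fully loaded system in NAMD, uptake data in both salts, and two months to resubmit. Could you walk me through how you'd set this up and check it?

Transform Na+ into Li+ at each site and in bulk water. The site value minus the bulk value gives the relative binding free energy, with positive values favouring sodium. Charge is conserved and only Lennard-Jones parameters change, so two months is realistic.

1. Check the parameters first. They should reproduce the hydration difference, roughly 25 kcal/mol in lithium's favour. Check carboxylate and carbonyl NBFIX terms too, since correcting only sodium biases the comparison.
2. Confirm that all three sites hold their coordination in your existing trajectory, and review the protonation of nearby acidic residues.
3. Transform one site at a time, keeping glutamate and the other two sodiums bound. With NAMD dual topology, tether the two mutually noninteracting ions together, and use the same arrangement in bulk. Keep your membrane pressure settings.
4. Start with 16 to 20 windows of 2 to 5 ns, with soft-core enabled, discarding the first fifth. A loose flat-bottomed restraint prevents escape, and needs no correction if it is essentially never touched.
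5. Run both directions from three independent snapshots and analyse with BAR in ParseFEP. Aim for hysteresis and replicate spread below 1 kcal/mol, extending or adding windows where overlap is poor.
6. Simulate each lithium endpoint for 50 to 100 ns. Lithium prefers about four oxygen ligands against sodium's five or six, so watch for slow rearrangement or water entry, and start reverse runs from these relaxed states.
7. Repeat with a second parameter set, because missing polarization matters for lithium. If the ranking changes, report it as unresolved or check with QM cluster calculations.

If your uptake buffer replaced sodium completely, also convert the three sites sequentially to capture coupling. Compare with uptake qualitatively, since lithium can bind yet fail to support transport. Allow two weeks for setup and a pilot site, three for production, and the remainder for checks and writing.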